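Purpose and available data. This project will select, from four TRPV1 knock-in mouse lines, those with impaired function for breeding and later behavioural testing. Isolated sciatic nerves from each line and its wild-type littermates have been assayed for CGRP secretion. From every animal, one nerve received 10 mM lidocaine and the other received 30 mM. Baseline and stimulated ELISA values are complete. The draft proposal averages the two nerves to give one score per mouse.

Selection will rest on the 10 mM nerves alone. For each, we will calculate stimulated minus baseline CGRP and compare each line with its littermates by Mann–Whitney test. Complete TRPV1 loss should cut this value by over 90%, and partial loss by less. Averaging is rejected because 30 mM lowers wild-type secretion while triggering secretion that bypasses TRPV1 and TRPA1, partly through stored calcium. Including those values would shrink real deficits and could eliminate a useful line. They will be reported separately and will not count as evidence of preserved function.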